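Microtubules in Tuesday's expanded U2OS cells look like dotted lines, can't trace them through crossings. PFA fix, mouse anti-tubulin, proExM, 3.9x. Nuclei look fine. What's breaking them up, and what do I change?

My best bet is the fixation. PFA alone preserves microtubules poorly, especially if it or the preceding wash is cold, and expansion reveals breaks that diffraction normally hides. Nuclei tolerate this well, so they won't warn you.

Next time, extract for 30 seconds in 0.2% Triton X-100 in PEM (100 mM PIPES, 1 mM EGTA, 1 mM magnesium chloride, pH 6.9), then fix for 10 minutes in 3% PFA plus 0.1% glutaraldehyde in the same buffer, all at 37 °C. Quench for 7 minutes in fresh 0.1% sodium borohydride in PBS. Skip the extraction if you need soluble proteins or membranes. Methanol at −20 °C for 5 minutes is an alternative if another epitope dislikes glutaraldehyde.

Sparse labelling is the next suspect, since expansion separates antibodies into visible dots. Try primary at 5 to 10 µg/ml overnight at 4 °C and secondary at about 10 µg/ml for two hours. Combining alpha and beta tubulin antibodies helps fill the gaps.

You could also be losing label in the gel. Use Alexa Fluor 488 or CF568, since Alexa Fluor 647 and Cy5 survive polymerisation badly. Anchor overnight in 0.1 mg/ml acryloyl-X from a fresh, dry DMSO aliquot, and try cutting proteinase K (8 U/ml) to four hours at room temperature, checking that the cells still expand without tearing.

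To tell these apart, stain PFA and PFA/glutaraldehyde coverslips together and image the same cells before and after expansion with a high-NA objective. Improvement with glutaraldehyde implicates fixation, faint speckling in both before gelling suggests labelling, and bright filaments that turn dotted in both suggest retention. Check a maximum projection of Tuesday's stacks too, because filaments passing through a single plane look broken.

If they are still dotted, move to U-ExM and stain after expansion, which usually labels tubulin much more densely.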